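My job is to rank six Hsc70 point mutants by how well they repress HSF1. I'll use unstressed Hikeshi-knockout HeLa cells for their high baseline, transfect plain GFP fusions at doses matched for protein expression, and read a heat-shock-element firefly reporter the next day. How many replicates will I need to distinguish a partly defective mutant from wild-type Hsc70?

Unequal expression is the obvious worry with mutants, but the matched doses cover that. What bothers me is that I'm controlling how much protein is made, when it has to cross a boundary to work. A protein held up on the way looks feeble, whatever its real ability. In leaf cells kept dark, a protein bound for the chloroplast's internal membranes can stall in the surrounding fluid, probably because insertion needs a light-driven proton gradient. The protein is sound, but the cell isn't delivering it.

My cells have a delivery defect too. HSF1 is mostly nuclear, and Hikeshi is the carrier that takes Hsc70 there. Overexpression doesn't compensate, and untargeted Hsc70 actually raises the light in these knockouts. The untested explanation is that it stabilises firefly luciferase, a client beside it in the cytoplasm. If so, a dead mutant could give the dimmest well and be ranked my best repressor, at any sample size.

So I'll put a classical nuclear localisation signal on all seven constructs to bypass Hikeshi, and image them. I'll titrate the wild-type version first, beside untargeted and export-tagged controls, dividing each reading by that from the same luciferase expressed constitutively in parallel wells. Once both light and HSPA1A transcripts fall, I'll use the variation between independent transfections with nuclear Hsc70 to set the replicate number.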